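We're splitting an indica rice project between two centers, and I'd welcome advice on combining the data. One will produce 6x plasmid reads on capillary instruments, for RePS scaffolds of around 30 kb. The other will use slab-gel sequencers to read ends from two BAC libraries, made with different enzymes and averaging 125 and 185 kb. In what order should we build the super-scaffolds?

Hold both libraries back at first. Their inserts are four to six times your scaffold length, and using them directly can almost double the span, even with dense ends. Align your scaffolds to a japonica assembly, for which a fragmented draft is enough. Connect those that unique anchors place side by side, with at least two pieces of evidence per connection. Carry over order, orientation and approximate gaps, but no bases. Then bring in both BAC libraries, anchor to the map, and check the gap-inclusive span against an independent genome size.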